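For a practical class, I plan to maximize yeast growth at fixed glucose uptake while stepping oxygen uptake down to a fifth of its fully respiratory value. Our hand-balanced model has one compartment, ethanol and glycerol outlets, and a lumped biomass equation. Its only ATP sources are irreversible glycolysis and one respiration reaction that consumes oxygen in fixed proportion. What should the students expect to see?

Restricting oxygen while maximizing growth gives the solver a reason to find energy elsewhere, and it will accept an impossible source as readily as a real one. In Yeast 7, a loop through an unsupported mitochondrial aspartate transport reaction, r_1117, keeps growth too high in this sort of sweep, probably by supplying energy without respiration.

That requires a network containing such a route. Yours has no mitochondrial membrane to cycle metabolites across, and every ATP must be paid for by breaking down sugar or consuming oxygen.

Expect the textbook result, then. As oxygen falls, more glucose goes to ethanol, each glucose yields less ATP, and growth declines. Set the two uptakes at each step, maximize growth, and have the students plot growth and ethanol output against oxygen uptake, using the model as it stands.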